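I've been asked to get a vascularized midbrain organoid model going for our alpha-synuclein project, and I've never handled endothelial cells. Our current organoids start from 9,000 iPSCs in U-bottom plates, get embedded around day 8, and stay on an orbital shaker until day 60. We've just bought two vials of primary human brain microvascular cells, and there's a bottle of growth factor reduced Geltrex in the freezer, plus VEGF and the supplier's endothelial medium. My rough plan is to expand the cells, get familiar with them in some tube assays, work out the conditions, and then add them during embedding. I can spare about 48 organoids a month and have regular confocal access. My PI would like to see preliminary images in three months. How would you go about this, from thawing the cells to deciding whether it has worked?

Your plan is sound, but start the first co-culture by week four and aim for day 30 to 35 images, since day 60 leaves no room for a repeat.

Thaw one vial into the supplier's medium at about 5,000 cells per cm² on their recommended coating, usually fibronectin or collagen. Feed the next day, then every two days, and split at 80% confluence. Bank early, confirm CD31 and VE-cadherin staining, and use them by about passage 6, as they age quickly.

For tube assays, set 50 µL of undiluted Geltrex per well of a 96-well plate, add 15,000 cells and image at 6 and 18 hours. Collapse afterwards is normal. Don't choose your embedding concentration this way, since cells alone favour gel too soft for shaking. Medium compatibility matters more, so also grow cells for a week in midbrain medium with 50 ng/mL VEGF and 0, 12.5, 25 or 50% endothelial medium. Take the lowest proportion that works, because serum and mitogens can disturb differentiation, and keep your patterning factors at full strength.

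Split the first 48 organoids into four groups: standard medium, co-culture medium alone, and co-culture with 10,000 or 50,000 cells. Start at 80% Geltrex, mixing 5 µL of cell suspension with 20 µL of gel on ice per organoid, as droplets break easily around 60%. The gel is a temporary carrier, and cells reach the organoid and form networks there as it degrades. Set droplets for 30 minutes at 37 °C, keep them static for four days, then shake gently, adding fresh VEGF at each feed. A CellTracker dye lets you follow the cells over the first few days. Your lot and midbrain tissue may behave differently, so count intact droplets, and dilute further only if networks on the organoids are poor and softer droplets survive.

Fix four per group at each of days 20, 35 and 60. Stain cleared whole mounts or thick sections for CD31, TH and FOXA2, adding alpha-synuclein at day 60. I'd call it working if most have branched networks inside the tissue, with dopaminergic neurons comparable to controls, in two batches. These won't be perfused or demonstrate a blood-brain barrier.

If few cells reach the tissue, let them attach overnight in the U-bottom wells before embedding. If networks regress, add brain pericytes at one per five endothelial cells. If dopaminergic identity suffers, add the endothelium after patterning. If the cells never sprout, try HUVECs, which are more forgiving.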